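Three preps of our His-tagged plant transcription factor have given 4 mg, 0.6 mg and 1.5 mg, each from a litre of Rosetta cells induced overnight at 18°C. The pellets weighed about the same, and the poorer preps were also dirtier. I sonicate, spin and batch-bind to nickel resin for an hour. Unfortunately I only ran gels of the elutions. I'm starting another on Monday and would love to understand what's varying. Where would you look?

I'd look first at how much soluble protein the cells make. With less target competing for the resin, more host proteins bind, which would explain the dirtier preps. Similar pellet weights tell you little about expression.

Use fresh transformants, keep chloramphenicol alongside your plasmid's antibiotic, and add 0.5% glucose to the starter to limit leaky expression. Cool the culture fully to 18°C before inducing at a consistent OD600 of about 0.6.

Next I'd suspect sonication, since too little leaves cells intact and overheating aggregates protein. Fix the volume at 5 to 10 mL per gram, probe depth and pulse settings, and work in ice water. Third is variable binding, especially with reused resin. Try 1 mL of fresh resin at pH 8 with 20 mM imidazole, protease inhibitors and 500 mM NaCl, which helps release transcription factors from DNA.

For this prep, run matched proportions of uninduced cells, induced cells, supernatant, pellet, flow-through, wash and elution, ideally with an anti-His blot. A weak induced band implicates expression. Target in the pellet means aggregation or incomplete lysis, and a microscope will reveal unbroken cells. Target in the flow-through or wash points to binding.

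Keep the pellet and flow-through until you've seen the gel, so you can re-extract or rebind. If the protein stays mostly insoluble, try 0.1 mM IPTG, then an MBP fusion. If it's soluble but escapes even fresh resin, a basic region may be masking the tag. Try mixing some unspun lysate with 0.2% sarkosyl for 15 to 18 hours at room temperature, and include 0.2% in the elution buffer. This may not suit a transcription factor, so check for clipping and test DNA binding after dialysis.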